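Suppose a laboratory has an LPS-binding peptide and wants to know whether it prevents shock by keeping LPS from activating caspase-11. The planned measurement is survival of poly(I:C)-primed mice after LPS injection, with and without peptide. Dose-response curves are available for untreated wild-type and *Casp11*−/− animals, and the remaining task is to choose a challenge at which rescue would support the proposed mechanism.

Begin with idealized lethal thresholds in primed mice: W for wild types, T for *Tlr4*−/− mice and C for *Casp11*−/− mice. Poly(I:C) supplies caspase-11, but TLR4 still contributes to shock, so T can lie well above W.

The obvious dose, D, sits just above W, where most caspase-11 knockouts live. Yet if W ≤ D < T, removing TLR4 signaling is enough for survival. A peptide that merely keeps LPS from TLR4 would succeed.

Excluding that explanation requires D ≥ T. Keeping a benefit from caspase-11 loss requires D < C. Hence T ≤ D < C.

Real thresholds vary between animals, so use the lowest dose that reliably brings *Tlr4*−/− mice to humane endpoints, observing beyond 48 hours. Titrate all three genotypes around 25 mg/kg in PBS, an estimate with only one colony behind it. Perhaps a quarter of caspase-11 knockouts will withstand this, but reducing D to improve that fraction breaks the first condition. If their advantage vanishes, no usable window exists.

Finally, test peptide against vehicle in wild-type and *Tlr4*−/− mice. Rescue of the latter shows protection independent of TLR4, and biochemical assays must identify the step blocked.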